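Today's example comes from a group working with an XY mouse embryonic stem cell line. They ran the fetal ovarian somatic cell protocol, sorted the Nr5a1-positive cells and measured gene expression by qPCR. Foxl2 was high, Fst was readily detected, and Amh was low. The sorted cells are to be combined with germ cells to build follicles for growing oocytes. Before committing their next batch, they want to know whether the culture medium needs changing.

Some of you will see a Y chromosome beside high Foxl2 and want to intervene. Recall when that combination is a problem. This protocol gives ovarian-type cells even from XY lines, which defeats you if you need Sertoli cells. In that case you add the WNT inhibitor IWR1 at 20 μM on day 4, keep BMP4 at 20 ng/mL and FGF9 at 2 ng/mL, preferably with 10% KnockOut Serum Replacement, and harvest around day 8.

Now look at what these cells are for. The group is building follicles, and follicles need granulosa cells. High Foxl2 with little Amh is just what we expect of their fetal precursors. Adding IWR1 would lower Foxl2 and Fst and steer the culture away from the cell type they need.

So they should leave the medium alone. They change to the usual BMP4 and FGF9 on day 4, sort the Nr5a1-positive cells on their normal schedule, and combine them with the germ cells. Whether follicles form and oocytes grow will then tell them how well this line performs.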